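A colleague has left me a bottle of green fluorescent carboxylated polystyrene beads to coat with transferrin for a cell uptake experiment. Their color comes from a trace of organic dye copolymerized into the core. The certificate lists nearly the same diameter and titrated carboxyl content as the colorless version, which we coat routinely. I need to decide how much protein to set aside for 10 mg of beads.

Is there any reason the colorless recipe would not transfer? There would be if these had been loaded with oleate-capped nanocrystals. Those can crowd the surface and take carboxyls out of use without lowering the titration, and I would then have to measure capacity on the loaded material. But the fluorophore here is a small molecule built into the core. There are no particles to cover the acid groups and no oleate ligands to inflate their count.

So I can read the certificate in the ordinary way, as showing two comparable surfaces. I will set aside ten times our usual transferrin amount per milligram, plus a little for controls. I will activate with EDC/sulfo-NHS, exchange into coupling buffer, add the protein, and finish with our standard quench and washes.

As with any new bottle, I will keep a small portion without EDC, run our routine check for bound protein and look for clumps under the microscope. If those look normal, the beads can go on to the cells.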